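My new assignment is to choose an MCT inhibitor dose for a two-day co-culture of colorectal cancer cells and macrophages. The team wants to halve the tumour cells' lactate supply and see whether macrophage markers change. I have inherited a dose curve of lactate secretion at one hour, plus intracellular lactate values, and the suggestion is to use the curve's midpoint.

Secretion reflects permeability times driving force, and that force grows as lactate accumulates. My halving could vanish overnight, leaving the macrophages fully supplied. Pancreatic cancer cells can rebound, though experience is mixed: breast cancer and osteosarcoma lines can stay suppressed, and lactate slows glycolysis in mouse T cells.

Before choosing, I'll check our line's output across both days against permeability measured by lactate loading and washout, while monitoring intracellular pH. Slight acidification from drug or medium could lower output and masquerade as restricted export. If no dose gives a lasting halving at stable pH, we need another approach.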